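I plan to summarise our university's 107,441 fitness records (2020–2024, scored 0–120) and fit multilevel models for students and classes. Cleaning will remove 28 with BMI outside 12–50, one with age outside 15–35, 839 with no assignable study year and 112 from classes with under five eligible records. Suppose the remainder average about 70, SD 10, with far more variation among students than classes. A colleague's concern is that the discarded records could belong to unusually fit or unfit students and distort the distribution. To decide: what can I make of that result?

The exclusions total 980 records, or about 0.9%, leaving 106,461. They may well be unrepresentative, but their influence depends on how many there are as well as how unusual they are, and the bounded scale lets me calculate the limit.

If every discarded record scored zero, restoring them would lower the mean from 70 to about 69.4. If every one scored 120, it would rise to about 70.5. The SD would become roughly 12 or 11, respectively. Those are absurd extremes, particularly as 839 of the records are being dropped for a missing administrative detail. A more believable but still severe case, with the discarded students averaging 20 points above or below everyone else and having a similar spread, moves the mean by roughly 0.2 points and the SD to about 10.2.

The same arithmetic covers the comparison of students and classes. That severe case adds roughly four units of variance to a total of 100. Even if all of it fell between classes, it could not overturn a result in which student variation is far larger. The 112 records from tiny classes are about 0.1% of the data and say little about their class means, while the 29 BMI and age exclusions are negligible and probably include entry errors.

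My colleague could therefore be right about who was removed without it changing the conclusion. I can take the result as it stands: scores average about 70 with an SD of about 10, and students differ much more than classes do, so knowing someone's class tells me relatively little about their fitness. I will list the exclusion counts in the methods and proceed with the summaries and models as planned.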